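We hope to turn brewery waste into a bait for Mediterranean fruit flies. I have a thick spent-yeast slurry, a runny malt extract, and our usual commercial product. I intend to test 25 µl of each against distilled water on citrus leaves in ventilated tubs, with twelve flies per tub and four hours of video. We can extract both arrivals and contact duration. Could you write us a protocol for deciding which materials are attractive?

Build the experiment around a plain agar blank. Flies can approach and remain at agar far more than at water, sometimes rivalling their response to food. A win over distilled water would therefore say little about your ingredients.

1. Heat agar in water until dissolved, leaving out sugar, colouring and preservatives. Pipette 25 µl portions while warm, without scalding the leaves, and let them set.

2. Pilot the blank in tubs without flies. Start at 1–2 g per 100 ml, an unvalidated but reasonable range, and choose a gel that stays domed and about bait-sized for four hours.

3. Give each tub two drops on opposing leaves, assign sides randomly, and provide a separate drinking source.

4. Pair every bait directly with agar. These are your decisive comparisons. Also run agar with water to measure the blank's own appeal, and run the baits against one another. If the malt dries quickly, consider adding malt with water, since agar will outlast it.

5. Note when each drop dries, but continue scoring its position, as flies feed on residues. If your flies include distinct seasonal forms, test them separately.

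6. Treat the tub as the replicate. Compare arrivals with a paired test, and model contact duration separately as a measure of arrestment. Give bait-to-agar ratios with confidence intervals.

7. Keep every pairing separate. Agar may be busy beside water and nearly ignored beside yeast, so neither pool the blanks nor chain ratios together.

8. Repeat the analysis using only footage from before drying.

If agar outperforms water and a bait fails to outperform agar, you have not demonstrated attraction beyond that of a foodless drop. This does not prove equivalence, and the bait may still stimulate feeding. Support for the agar effect is limited and its cause is unknown, so let your agar-water tubs show its size in medflies. Orchard performance and long-range attraction need their own tests.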